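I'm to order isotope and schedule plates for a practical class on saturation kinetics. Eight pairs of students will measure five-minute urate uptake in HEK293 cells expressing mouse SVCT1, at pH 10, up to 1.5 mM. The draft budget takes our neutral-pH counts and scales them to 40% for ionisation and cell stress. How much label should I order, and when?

The whole order hangs on a factor that was calculated and never observed. A solution's composition doesn't tell me how a protein will respond to it, and adding a guessed allowance for harsh conditions only stacks one assumption on another. Whatever I budget from that figure inherits its error.

In this draft, the loss is blamed on half the urate becoming dianion, plus injury from alkali. To compensate I would buy two and a half times the label, and probably waste the extra.

What is known of SVCT1, on modest evidence and without an explanation, is that five-minute urate uptake at pH 10 roughly equals that at 7.4. I'll budget provisionally on full activity, still allowing for saturation in the top wells.

One pilot plate goes ahead of the order: 10 µM labelled urate at each pH, sodium matched, with 20 mM CAPS at pH 10, mock wells for both and a short time course. If net clearances agree and the monolayers stay intact, I'll order for the alkaline series without the 40% factor.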